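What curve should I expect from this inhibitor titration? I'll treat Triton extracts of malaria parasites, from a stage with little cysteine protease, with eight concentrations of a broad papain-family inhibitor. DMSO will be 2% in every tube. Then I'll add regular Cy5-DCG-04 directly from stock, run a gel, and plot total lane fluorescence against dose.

**Best answer:** Solvent effects are the common suspect in titrations, but your DMSO is constant.

The catch is that a probe equipped to enter cells is being used without them. Cells strip off such entry aids, whereas extracts may not, and the unstripped form can tag many bystanders. An inhibitor of the real targets leaves that signal standing.

Regular Cy5-DCG-04 has an ethyl ester, which probably makes it less selective than the corresponding acid. With so little protease, most bands may be nonspecific. Expect a shallow drop to a high plateau, which could make an excellent inhibitor look only partly effective.

Remove the ester beforehand by incubating the probe for one hour in 10 mM NaOH and 10% DMSO, then use it straight away at 1 µM. This should lower the plateau, though I can't say by how much. Include a lane pretreated with 10 µM E-64, and fit your curves to the individual bands that it abolishes instead of to whole lanes.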